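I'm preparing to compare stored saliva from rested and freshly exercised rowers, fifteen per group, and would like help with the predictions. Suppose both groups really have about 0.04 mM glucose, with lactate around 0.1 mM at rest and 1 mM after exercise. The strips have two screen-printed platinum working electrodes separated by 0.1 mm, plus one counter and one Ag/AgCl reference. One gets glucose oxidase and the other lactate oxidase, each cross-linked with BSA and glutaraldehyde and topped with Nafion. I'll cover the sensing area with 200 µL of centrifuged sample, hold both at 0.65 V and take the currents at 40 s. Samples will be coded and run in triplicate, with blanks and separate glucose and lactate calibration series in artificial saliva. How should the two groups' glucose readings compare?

Let's start with what the platinum detects. At 0.65 V it oxidises hydrogen peroxide, whichever enzyme made it. The lactate electrode consumes some of its own peroxide, but some escapes outward, and Nafion does little to stop a small neutral molecule.

Can it reach the neighbour in time? With a diffusion coefficient of roughly 1.5 × 10⁻⁵ cm²/s, we get a travel distance of about 0.35 mm in 40 seconds, comfortably beyond the 0.1 mm gap. After exercise, lactate is 25 times as concentrated as glucose. If the channels have similar sensitivities, cross-talk of just 2% adds roughly 0.002 mM apparent glucose at rest and 0.02 mM after exercise. The exact fraction depends on geometry, but a few percent is plausible, and salivary peroxidase cannot be relied on to intercept it. Even glucose-free saliva would then give a glucose signal, which our blanks and single-analyte calibrations would miss.

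We might also suspect the shared counter and reference electrodes, but these small currents should shift the potential too little to matter. Urate could add background, although Nafion reduces it and it would not track lactate so directly.

So we should expect the exercised rowers to read falsely higher in glucose, plausibly by tens of percent or more, despite equal true concentrations. Before using the samples, we should hold glucose at 0.04 mM and vary lactate from zero to 1 mM while watching the glucose channel. Separate strips, several millimetres of spacing or a validated catalase overlayer would address the problem.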